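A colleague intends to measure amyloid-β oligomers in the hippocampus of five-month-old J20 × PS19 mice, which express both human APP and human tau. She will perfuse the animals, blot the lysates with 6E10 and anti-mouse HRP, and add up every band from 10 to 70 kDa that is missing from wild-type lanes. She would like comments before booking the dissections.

The summing rule needs changing. PS19 hippocampus alone yields a 6E10 band near 55 kDa, with no human APP to make human amyloid-β. If her cross does too, her rule could count it. The band probably reflects tau binding, though even perfusion does not exclude mouse IgG detected by the secondary. Should she need it, she must run matched tau-only lysate and a blot without 6E10, then confirm its identity with an end-specific amyloid-β antibody. Otherwise, she should go ahead, quantify the bands individually and drop that one from the sum.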